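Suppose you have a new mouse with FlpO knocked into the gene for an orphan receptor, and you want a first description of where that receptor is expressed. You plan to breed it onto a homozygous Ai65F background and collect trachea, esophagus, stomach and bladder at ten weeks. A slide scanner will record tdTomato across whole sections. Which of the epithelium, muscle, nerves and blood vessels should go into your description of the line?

The detail to notice is Ai65F paired with those particular organs. In all four, and in the colon too, young adult homozygotes have many red blood vessels with no Flp at all. The evidence is qualitative, but the images tell the same story repeatedly. Look only at your knock-in and you could announce a vascular receptor, or propose an embryonic phase of expression, on the strength of background.

So first, scan the same organs from homozygous Ai65F mice without the driver, using the same settings, and add wild-type sections for autofluorescence.

Second, assign to your knock-in only what the reporter-only animals lack. You want to see shared signal separate from Flp-dependent cells. Remember that this comparison cannot uncover real expression in a vessel that glows anyway.

Third, look for receptor transcripts in both red and dark cells in each organ, preferably in intact tissue. A good reporter gives you mostly positive red cells and few positive dark ones. One organ cannot vouch for another. Heterozygous TRPA1-FlpO reports very well in intact vagal ganglia and misses most responsive dorsal root ganglion neurons, and we cannot yet say how many drivers share that habit.

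Fourth, if many expressing cells are dark, bring in another reporter to see whether the fault is specific to Ai65F. Once misses are confirmed, you can try two copies of the driver. That is an unproven remedy, so redo the transcript test before trusting a negative.

Now, why would a vessel turn red without recombinase? The cause isn't known. The stop cassette might leak, but that is a guess.

You can make the call regardless. Pursue vessels that light up only with Flp. If they light up in both groups, omit them from your description unless a separate assay detects the receptor there.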